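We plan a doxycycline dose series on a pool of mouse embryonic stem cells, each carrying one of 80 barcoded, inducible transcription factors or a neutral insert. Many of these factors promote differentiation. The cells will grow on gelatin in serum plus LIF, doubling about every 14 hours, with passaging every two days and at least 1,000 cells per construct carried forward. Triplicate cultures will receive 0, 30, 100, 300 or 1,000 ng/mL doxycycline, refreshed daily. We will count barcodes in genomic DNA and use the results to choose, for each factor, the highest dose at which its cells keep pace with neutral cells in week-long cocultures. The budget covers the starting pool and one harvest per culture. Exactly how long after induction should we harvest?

The natural choice is seven days, because that is the period over which you need the cells to keep pace. The question is whether anything about this pool argues for a different time.

An earlier harvest would preserve counts for strongly depleted constructs, which matters when ranking severe effects. You only need to find where a deficit begins, though, so a barcode that vanishes has given a usable answer. Extrapolating from day three or four would also assume a constant growth rate. Differentiating cells may divide normally for several cycles before slowing or failing to reattach, so a short assay could pass a dose that fails by the end of the week.

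A later harvest would magnify small deficits, but it could reject doses that are tolerated for a week, and it would give any cells that silence the transgene longer to take over.

Is a week sensitive enough? It allows 168/14 = 12 doublings. Cells growing 5% more slowly lose 12 × 0.05 = 0.6 doublings and finish at 2^−0.6, or about 0.66, of their expected ratio to neutral cells. With triplicates and at least 1,000 cells per construct carried forward, that should be detectable. Day seven also falls a day after a passage, so cells that failed to replate can be rinsed away before they contribute DNA.

Harvest at 168 hours after the first doxycycline addition, having passaged on days two, four and six. I expect many differentiation factors to deplete with increasing dose, and I am confident in this timing, though borderline doses will be less certain. Express each barcode relative to the neutral insert in the same culture, then compare that ratio with the starting pool and the zero-dose cultures, because a share of total reads rises whenever other constructs drop out.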